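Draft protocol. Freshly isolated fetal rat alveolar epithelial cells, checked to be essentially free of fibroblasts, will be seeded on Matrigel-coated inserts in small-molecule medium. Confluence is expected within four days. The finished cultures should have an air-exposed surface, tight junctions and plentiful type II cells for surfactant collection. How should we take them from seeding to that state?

Comments. Fibroblast overgrowth is the usual fear, but your purity check largely covers it.

The draft asks one culture both to multiply a cell type and to mature it. Those aims can favour different conditions, so pursuing the second too soon can limit the first.

In human fetal cultures, type II cells keep accumulating after confluence, possibly supported by the underlying sheet, and an immediate airlift leaves fewer than continued submersion does. Rat cells may differ, but lifting on day 4 could cost you surfactant-producing cells. Test the human schedule of 7–14 days submerged, then 7–14 in air:

1. Choose a type II marker validated in rat, since HTII-280 is a human marker and surfactant staining may overcount immature cells.
2. Count submerged inserts on days 3, 7, 14 and 21, as percentages and per area.
3. Lift a second batch at the plateau, allowing 7–14 days to mature.
4. Compare with age-matched inserts lifted at confluence, and keep the delay if it gives more type II cells.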